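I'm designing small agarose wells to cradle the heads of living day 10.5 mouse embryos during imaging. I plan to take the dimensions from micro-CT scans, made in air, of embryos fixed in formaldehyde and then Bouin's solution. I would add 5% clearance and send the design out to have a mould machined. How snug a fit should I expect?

A scan records the fixed head, and your protocol can take about a quarter off its linear size. Expect wells that may be much too tight.

For new scans, use 4% formaldehyde with 5% glutaraldehyde. Such mixtures shrink heads far less, and this strength limits distortion in air, although some can remain. Results differ between labs, so photograph six to ten embryos submerged beside a scale while fresh, after fixation and after scanning. Compare size and shape separately. If shape holds and shrinkage is consistent, divide scanned dimensions by the fraction retained. Order the mould only then.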